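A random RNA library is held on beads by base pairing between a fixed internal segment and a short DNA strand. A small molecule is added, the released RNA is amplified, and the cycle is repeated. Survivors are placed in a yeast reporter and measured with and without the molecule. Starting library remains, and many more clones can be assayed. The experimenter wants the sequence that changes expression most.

Send part of the starting library through a separate selection on ligand-coupled resin, and search its late pools clone by clone. The reason follows from what survives a round.

In the bead procedure, Capture-SELEX, recovery is roughly P(docking) × P(release given docking). The second factor rewards structural change, so switches accumulate. The first approaches zero when an aptamer buries the fixed segment in its own fold, however well it regulates. That penalty compounds every round.

Column recovery depends on ligand binding and elution, with no docking factor. Such aptamers can therefore survive, but nothing rewards switching, and most of their neighbours will merely bind. A flat pool median is expected even when an excellent switch is present.

At frequency f, the chance of missing that switch in n clones is about exp(−nf). Setting this to 5% gives n ≈ 3/f, or 600 clones for one in 200. Run about ten column rounds, screen to that depth, and retransform outliers.

This argument shows that winners can be lost. How often remains unsettled, so compare your best clones from both arms.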